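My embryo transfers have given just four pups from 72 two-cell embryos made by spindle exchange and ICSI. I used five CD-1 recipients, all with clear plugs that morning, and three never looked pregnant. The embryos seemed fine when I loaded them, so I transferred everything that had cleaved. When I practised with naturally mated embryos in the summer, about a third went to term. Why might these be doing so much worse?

My best bet is reduced embryo viability, since cleavage alone doesn't show normal fertilization. Recipients may contribute, but at your yield, three empty females could easily reflect the embryos alone.

1. You may have transferred haploid, triploid or parthenogenetic embryos, which all make convincing two-cells. Check six to eight hours after ICSI, keeping only those with two pronuclei and a second polar body. Wash out cytochalasin thoroughly after the exchange. Even with HVJ-E fusion, eggs can activate while resting before ICSI. If normal fertilization trails ICSI-only controls, try injecting the intact egg first, then immediately exchanging spindles in 2.5 µM cytochalasin B and fusing promptly. Results vary between labs, so compare both orders on eggs of the same age.
2. Manipulation or culture may be causing damage that shows later. Use fresh sperm, minimal piezo power and small batches, and avoid UV. If you exchange first, keep spindle recovery to about 30 minutes at 37°C.
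3. Recipients or transfers may have changed since summer. Plugs don't guarantee pseudopregnancy, so look for a swollen ampulla and fresh corpora lutea.

First, culture about 20 each of reconstructed, ICSI-only and naturally fertilized zygotes in KSOM. Expect around 80% blastocysts or better from the natural group. Poor development throughout implicates culture, in both injected groups ICSI, and in reconstructed embryos alone the exchange.

If all grow well, transfer each type into separate recipients on the same day, since blastocysts can still fail later. Check undelivered females by caesarean at day 19.5 and count implantation sites, because very small litters are easily missed, retained or eaten.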